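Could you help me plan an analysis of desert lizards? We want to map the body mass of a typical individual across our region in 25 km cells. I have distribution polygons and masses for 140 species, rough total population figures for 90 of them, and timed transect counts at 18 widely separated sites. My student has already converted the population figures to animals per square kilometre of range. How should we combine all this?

Polygons come from outlining known occurrences, and population totals pool crowded and nearly empty habitat. Your student's densities may therefore badly misrepresent any particular cell. Ignoring abundance adds little bias unless it covaries locally with mass.

Keep all 140 species and weight them equally: sum the log masses in each cell and divide by its species count. This advice comes mainly from birds, so regress both versions on your count-weighted transect means, using identical species and checking R² and slope. Adopt the densities only if they do better.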